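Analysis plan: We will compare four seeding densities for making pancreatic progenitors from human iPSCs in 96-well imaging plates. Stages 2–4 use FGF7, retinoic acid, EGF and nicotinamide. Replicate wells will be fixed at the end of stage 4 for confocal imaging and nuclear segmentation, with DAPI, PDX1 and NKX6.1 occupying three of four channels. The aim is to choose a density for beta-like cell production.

We will add CDX2, thresholded on definitive endoderm, and divide triple-positive nuclei by all PDX1+/NKX6.1+ nuclei. Without BMP inhibition, these cells can carry an intestinal program and induce poorly, even when they are abundant and premature endocrine cells are rare.

High co-expression will prompt testing 50 ng/mL Noggin throughout stages 2–4. Low CDX2 is insufficient, since LDN193189 during stage 2 alone also lowers it without improving endocrine differentiation. Because evidence is limited and no cutoff is validated, C-peptide+/NKX6.1+ yield from identically induced sister wells will decide.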